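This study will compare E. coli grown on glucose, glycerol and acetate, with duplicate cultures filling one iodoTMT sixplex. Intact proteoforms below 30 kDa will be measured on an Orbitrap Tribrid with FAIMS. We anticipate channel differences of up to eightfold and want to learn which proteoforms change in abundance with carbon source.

Every precursor will receive a 25% CID scan for identification and a separate 80% HCD scan for reporters. Only cysteine-containing proteoforms showing all six reporters will enter the comparison.

Stepped HCD at 30/40/50% meets this criterion for just one in four or so cysteine-containing identifications, even when its ratios appear sound. Its sequencing energies probably cleave off reporters inefficiently. Separate scans approximately double the quantified set while sacrificing about 30% of identifications. We accept this trade and will use the number quantified as our measure of performance.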